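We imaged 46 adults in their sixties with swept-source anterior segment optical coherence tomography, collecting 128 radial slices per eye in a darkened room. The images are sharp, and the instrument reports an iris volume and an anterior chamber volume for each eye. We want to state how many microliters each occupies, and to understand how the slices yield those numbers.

Each of N evenly spaced, full-width slices gives two half-slices, each representing a wedge of angle π/N. An outlined area A, with its centroid at distance r from the scan axis, sweeps out A × r × π/N. Summing all 2N wedges gives

V ≈ (π/N) Σ(A × r).

Missing area therefore costs most at the periphery. That is where the iris root lies, obscured by pigment even in sharp images. Software routinely clips it, along with the pupil margin, which blends into the lens. These omissions share a sign, so averaging cannot cancel them. Expect the iris to read about 3-3.5 µL (7-10%) low, while the larger chamber reads only about 1% high.

The remedy is to repair A. On every slice, extend the iris to the ciliary body junction, pupil margin and outer border of the posterior pigment epithelium. Correct the angle apex and anterior lens surface, have a second reader check, and sum again.

The shortfall may differ with instrument, software and population, so estimate yours from corrected minus automatic volumes.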